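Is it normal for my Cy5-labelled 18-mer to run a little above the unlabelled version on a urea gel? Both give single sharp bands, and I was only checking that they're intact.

Yes, that's normal. Cy5 and its linker add bulk and hydrophobicity without a matching increase in negative charge, so the labelled oligo runs more slowly. On something as short as an 18-mer, that is easy to see, often the equivalent of one to a few extra nucleotides, depending on the dye form, linker and gel percentage.

A single sharp band for each is just what you want, since degradation would give a ladder or smear underneath. Both look intact, so go ahead and use them.

If you later size Cy5-labelled fragments, use markers carrying the same label, because an unlabelled ladder will be slightly off. Keep the labelled stock frozen in small aliquots, away from light.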